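Aptamer transistors are meant to detect small molecules through the refolding of a DNA strand. I read that the signal can disappear at one temperature although binding continues, probably because the unbound shape changes. A single-temperature screen can therefore reject a good strand.

Likewise, two constructs that make equal protein in medaka egg cytoplasm differ widely in yolk, possibly because one promoter thrives around it. Both rankings depend on where the test is run.

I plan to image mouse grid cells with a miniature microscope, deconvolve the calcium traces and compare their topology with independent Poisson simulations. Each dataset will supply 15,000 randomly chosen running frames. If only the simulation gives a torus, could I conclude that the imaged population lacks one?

I too have unlike candidates and one test condition, which could hide either one's strength. Frame selection is my temperature or injection site, and I risk dismissing a real torus.

In rat spike recordings, random sampling largely loses the torus that the most active vectors reveal. Plain Poisson simulations go the other way, probably for want of shared oscillations. Calcium signals blur fast rhythms, so I can only suspect the same here.

I therefore couldn't claim absence. My main analysis will use 15,000 random and 15,000 most active frames from both datasets. I'll add an oscillation-modulated simulation, blurred like my imaging, to see whether it responds as the real cells do, and report everything under both rules.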